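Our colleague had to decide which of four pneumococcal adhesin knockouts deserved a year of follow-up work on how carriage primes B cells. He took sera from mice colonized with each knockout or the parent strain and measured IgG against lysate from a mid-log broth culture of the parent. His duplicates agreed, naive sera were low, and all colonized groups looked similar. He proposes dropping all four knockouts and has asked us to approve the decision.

Most people would first check the replicates and controls, then perhaps add mice. Neither step can recover antibodies whose targets are scarce on the plate. Colonizing pneumococci grow in biofilms, and carriage sera tend to react more strongly with biofilm lysate. A knockout could reduce that part of the response and still look normal in his assay. Before dropping anything, he should retest the stored sera.

1. Confirm that the parent forms a substantial biofilm. Stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve in acidified ethanol, and read at 595 nm. If it performs poorly, include a strong former, or the retest will add little.
2. Dilute the culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish. Incubate undisturbed for 24 hours at 37°C in 5% CO₂.
3. Remove the medium, wash gently twice with PBS, collect the layer in 1 mL PBS, and pellet it. Also harvest broth cells at an optical density of 0.3–0.5.
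4. Lyse both pellets at 37°C until clear, using the same Tris-buffered saline with 1% Triton X-100, deoxycholate, and SDS.
5. Match protein by BCA and a stained gel. Coat at 2 µg/mL in PBS overnight at 4°C, keeping detergent low and equal.
6. Run every group on the same pair of wild-type lysates, titrating around 1:1,000 to avoid saturation. Naive sera must remain low on both.
7. Report both signals and each animal's background-corrected biofilm-to-broth ratio, flagging broth values near background.
8. Check carriage density for unequal exposure, and assess capsule's contribution with an unencapsulated derivative.

A knockout with reduced biofilm reactivity despite comparable carriage deserves follow-up. One that matches the parent on both coatings can reasonably move down the list. The approach rests on limited evidence, and a mutant's own biofilm defect does not reliably predict its antibody response, so he should test all four.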